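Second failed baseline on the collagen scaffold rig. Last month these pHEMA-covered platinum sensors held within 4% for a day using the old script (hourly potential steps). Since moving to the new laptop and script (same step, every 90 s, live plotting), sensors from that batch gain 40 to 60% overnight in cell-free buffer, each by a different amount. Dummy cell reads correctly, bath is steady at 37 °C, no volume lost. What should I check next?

Check the measurement interval first. Frequent stepping can make the current climb under thick pHEMA, by a different amount in each sensor, even when oxygen has time to diffuse back. Going from hourly to every 90 seconds means forty times as many steps, so you now deliver the old daily total in 36 minutes. The mechanism is uncertain. Products of oxygen reduction, such as peroxide, may alter the gel or add current, or repeated steps may activate the platinum.

The other candidate is that the new script does something different between or within steps. It may hold a potential where the old one went to open circuit, or sample earlier as live plotting slows the laptop. A resistive dummy cell can read correctly despite either. Compare the scripts, watch a full cycle across the dummy with an oscilloscope, and check sample timestamps from early and late in a failed run.

Then run unused, fully soaked sensors overnight on the new laptop, with at least three stepped hourly, three every 90 seconds and one read only at the start and end. Use protein-free buffer, since fouling can hide the rise. If only the fast group climbs, it is the interval. If the hourly group climbs more than it used to but the spare holds, suspect the script and try the old one. If everything climbs, check the reference against a fresh Ag/AgCl, then consider storage changes. Check the reference anyway if it doubles as the counter, since it now carries forty times the charge.

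Meanwhile, rest the drifted sensors in buffer and reread them tomorrow. Those that recover may be reusable after recalibration, but retire any with blistered or lifted gel.

The simplest fix is to return to hourly steps, which is usually enough for scaffold oxygen consumption. To go faster, budget the steps for the whole run. Your gain is roughly 0.1% per step, so as a first estimate, a 5% limit allows about 50 steps, or one every 30 minutes for a day. If you need more, try shortening the step, using the least negative potential on the oxygen plateau, or rotating between sensors, though thick gel can take tens of minutes to respond anyway. If the rise levels off reproducibly, conditioning before calibration may also work. Whichever you choose, calibrate on that schedule and repeat the cell-free baseline for the full duration before adding cells.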